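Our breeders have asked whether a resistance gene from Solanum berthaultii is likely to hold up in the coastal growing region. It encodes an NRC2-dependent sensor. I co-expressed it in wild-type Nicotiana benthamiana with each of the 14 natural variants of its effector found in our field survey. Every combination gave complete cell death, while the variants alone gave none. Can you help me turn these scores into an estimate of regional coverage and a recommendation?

A dead patch in this assay arises when the sensor activates the leaf's NRC helpers. Recognition can cause that, but a sensor moved between species can also activate N. benthamiana's helpers with no effector present. Your controls show only that the variants are harmless alone. You would get the same scores from a sensor that recognized all 14 and from one that fired regardless, so hold the estimate until you have done the following.

First, express the sensor by itself in wild-type and nrc2/3/4 plants. If wild type stays healthy, your scores reflect effector-dependent death and can stand. If only wild type dies, replace the helpers. A milder promoter may leave the problem intact, and adding a donor helper will not remove the resident ones.

Second, clone the S. berthaultii NRCs and their N. benthamiana counterparts behind 35S. Infiltrate each into the knockout, both alone and with the sensor, giving donor NRC2 priority. Accept a helper only if neither patch dies and it works with an established compatible sensor and effector. Some donor NRCs also fire spontaneously. This remedy rests on very few sensors, so your own test must decide.

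Third, repeat the panel in knockout leaves with sensor, accepted helper and one variant in each patch. Use an OD600 of 0.2 initially and score on the third day. Sensor plus helper must stay green, and the established pair plus helper must die. Recheck positive variants with an unrelated sensor and the same helper, expecting no death.

Now divide the number of surveyed isolates carrying at least one recognized variant by the total surveyed. Report that as predicted recognition coverage. Recommend the gene only after stable transformants resist representative local isolates, because a response to an overexpressed effector need not translate into protection.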